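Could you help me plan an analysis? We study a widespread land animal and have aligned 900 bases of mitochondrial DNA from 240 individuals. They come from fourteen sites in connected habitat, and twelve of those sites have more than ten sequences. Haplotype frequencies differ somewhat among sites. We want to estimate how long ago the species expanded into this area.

Establish how many nonzero peaks your pairwise differences contain before dating anything. A single spatial expansion fit can be accepted while its time estimate, τ, describes only the stronger of two peaks, leaving an entire event out.

1. Run that model in Arlequin for your twelve larger samples, provided they are polymorphic, and draw each expected curve over its histogram.

2. Combine all sites despite their differentiation. This recovers peaks lost locally, but trust only those also seen within sites.

3. Keep τ and its bootstrap limits if one peak appears throughout and fits. Never average τ values that fall into two groups.

4. If peaks or estimates form two groups, run 1,000 spatial coalescent simulations apiece of one and two expansions, using your sample sizes. Compare means, 95% envelopes and individual runs with your observations.

5. Multiply each supported mode by g/(2μ × 900), where g is years per generation and μ is mutations per site per generation.

Evidence for this two-event interpretation is limited, and secondary contact can mimic it. Map your haplotype clusters and test nuclear markers.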